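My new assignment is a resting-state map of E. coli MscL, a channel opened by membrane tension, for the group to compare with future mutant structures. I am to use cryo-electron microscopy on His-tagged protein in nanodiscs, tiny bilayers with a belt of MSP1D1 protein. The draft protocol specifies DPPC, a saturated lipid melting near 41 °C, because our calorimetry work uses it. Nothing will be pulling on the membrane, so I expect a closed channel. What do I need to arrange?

I need evidence that the sample is closed, because leaving out applied force does not ensure it. In nanodiscs of DSPC, a longer saturated relative of DPPC, E. coli MscL flattens and partly expands without any applied pull. Its membrane-spanning region loses about a third of its height in the best-resolved state. In DMPC or DOPC discs it stays closed.

I can't tell from this which way DPPC will go. Melting point alone won't decide it, since DMPC gives closed channels even when detergent is removed well below its transition. But if DPPC acts like DSPC, every mutant would be judged against a baseline that is already expanded. So I will put a DOPC control beside it.

First, I will dissolve the two lipids separately in pH 7.5 buffer containing 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside. I will mix channel, untagged MSP1D1 and lipid in molar proportions of 1:1:80 and allow 40 minutes at room temperature. Both tubes then get Bio-Beads overnight at 4 °C to strip out detergent, followed by nickel purification to recover the discs containing channel.

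Next comes the step that matters most. Before requesting a full collection, I will image each preparation briefly and set the averaged side views next to each other. A squatter, wider membrane region in DPPC would disqualify it as our resting reference. Unreadable averages, or flattening in both, would send me to check the discs themselves. If I end up warming the DPPC mixture or adding lipid for better recovery, that batch needs its own comparison.

If both look closed, I will keep DPPC for consistency with the calorimetry. If only DPPC looks flattened, I will collect the reference map in DOPC.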